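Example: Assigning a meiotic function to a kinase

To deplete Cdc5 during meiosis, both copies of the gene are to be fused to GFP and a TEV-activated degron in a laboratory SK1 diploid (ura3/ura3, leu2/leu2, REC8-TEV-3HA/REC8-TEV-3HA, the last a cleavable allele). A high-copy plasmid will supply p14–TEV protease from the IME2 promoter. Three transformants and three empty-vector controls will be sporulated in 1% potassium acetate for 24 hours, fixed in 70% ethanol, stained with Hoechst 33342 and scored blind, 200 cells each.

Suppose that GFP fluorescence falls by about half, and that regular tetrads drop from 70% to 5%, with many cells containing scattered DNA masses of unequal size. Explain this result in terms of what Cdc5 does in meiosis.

The empty-vector cells lack both Cdc5 depletion and the protease, so the comparison works only if TEV does nothing else important. TEV is highly sequence-specific and normally well tolerated by yeast, but this strain gives it a second target: both copies of REC8 encode a TEV-cleavable protein.

Rec8 is the meiotic cohesin subunit that holds sister chromatids together. The IME2 promoter turns on early in meiosis, so the protease will be present as cohesion is being established, well before the first division. Cutting Rec8 then will release sisters prematurely and disrupt recombination and segregation. Scattered, unequal DNA masses and very few regular tetrads are just what that would produce.

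The evidence for Cdc5 loss is also weak. Halving the fluorescence may leave enough kinase to function, and severe Cdc5 depletion typically delays exit from pachytene and blocks cells in meiosis I with one undivided nucleus.

The experiment should be repeated in a strain with wild-type REC8, including a protease-expressing control with untagged CDC5. Expressing TEV in the cleavable REC8 strain without the degron would test whether Rec8 cleavage alone reproduces the defect, and an anti-HA blot would confirm the cleavage.

This result cannot be assigned to a function of Cdc5. The most likely explanation is that TEV cut Rec8 and destroyed sister chromatid cohesion.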